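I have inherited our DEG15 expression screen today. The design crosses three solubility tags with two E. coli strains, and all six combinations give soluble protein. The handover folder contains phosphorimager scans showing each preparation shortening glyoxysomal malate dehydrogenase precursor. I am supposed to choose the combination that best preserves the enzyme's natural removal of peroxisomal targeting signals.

I cannot rank anything from these scans. That precursor has such a susceptible junction that unrelated proteases can produce the mature form, as can DEG15 in its general protease mode. I might just select the strongest nonspecific activity. A catalytic mutant would only tell me whose activity it was.

My decision has to rest on thiolase and glyoxysomal citrate synthase.

1. I will translate both as radiolabelled precursors, keeping malate dehydrogenase as a proteolysis check, and spin out aggregates at 50,000 × g for 20 minutes.
2. I need fresh enzyme, inspected on a gel. It can degrade overnight at 4°C, and size exclusion is no lasting cure.
3. I will combine 10 µL enzyme with 10 µL substrate, using either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA, at 30°C for three hours and overnight.
4. My gels need mature markers, buffer-only lanes and inactive-enzyme lanes. Plant-derived dimer, if obtainable, will establish cleavability and numerical cutoffs.
5. I will check general proteolysis separately on 0.13% β-casein at 30°C, sampling at 0, 4 and 24 hours.

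A preparation qualifies only when both deciding substrates give discrete mature bands missing from the negative controls. Weaker cleavage with chelators would add confidence.

I should warn the group that all six may fail, perhaps through incomplete folding, and that calcium and calmodulin may not help. In that event I will hold the standard and compare constructs in deg15 knockout plants, with their peroxisomal targeting signal intact and full-length DEG15 as the reference. I would blot for precursor and mature thiolase and malate dehydrogenase, since the latter does depend on DEG15 in plants. Inactive constructs must be detectable as protein, because RNA cannot exclude instability.

This assay rests on one bacterial system and lacks a successful recombinant positive control. I need to validate even the incubation conditions before making it routine.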